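Any microbiologist would assume that an inducible gene stays quiet until the inducer goes in. But move a tetracycline-controlled switch from E. coli to Pseudomonas putida and it can be almost fully on unprompted, possibly because there is too little repressor.

Cell biologists likewise count p53, which responds to DNA damage, as out of action in fibroblasts carrying its inhibitor, large T. Under heavy, lasting damage its targets rise anyway, probably because enough p53 escapes. Both groups have trusted a block without measuring what gets through.

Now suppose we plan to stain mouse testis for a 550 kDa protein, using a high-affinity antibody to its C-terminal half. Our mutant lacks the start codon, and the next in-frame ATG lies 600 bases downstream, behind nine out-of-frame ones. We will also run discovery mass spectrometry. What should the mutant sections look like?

Once again we have an obstacle, with the gene still sitting behind it. So don't count on darkness. If we dismiss a faint glow in the usual cells, we may overstate the knockout.

The bacterial switch can't tell us the size. From limited evidence, edits like ours can leave up to roughly ten percent of normal protein, probably by downstream initiation. That can happen despite those nine ATGs, and with no peptides identified. So make an independent deletion, confirm that it lacks the transcript, and stain it beside mutant and wild type. Until then, report any weak signal as possible residual protein.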